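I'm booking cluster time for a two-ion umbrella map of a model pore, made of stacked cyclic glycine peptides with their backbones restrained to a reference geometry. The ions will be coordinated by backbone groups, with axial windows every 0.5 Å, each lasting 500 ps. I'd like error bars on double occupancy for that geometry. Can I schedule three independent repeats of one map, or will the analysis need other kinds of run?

Short windows and backbone coordination can be a troublesome combination. A slowly rotating side chain can alter the backbone that binds the ions, so windows sample different sites, and even repeats may share the same bias. In CLC-ec1, Phe357 can hide a stable two-ion state like this without its ring touching chloride. There you would book a map for each rotamer, plus torsional profiles at each occupancy.

But that requires a side chain with rotamers. Glycine has only a hydrogen in that position, so your pore has no χ1 to become trapped.

Book the three repeats, equilibrated independently and biased in ion position as planned. Check overlap and convergence as usual, run WHAM on each, zero the maps at the same reference state, and estimate your uncertainty from their spread.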